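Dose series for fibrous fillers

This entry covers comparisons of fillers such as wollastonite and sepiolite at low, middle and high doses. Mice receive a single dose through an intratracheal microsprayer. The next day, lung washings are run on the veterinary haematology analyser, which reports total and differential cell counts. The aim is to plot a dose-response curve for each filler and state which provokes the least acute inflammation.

1. Book histology mice alongside lavage mice at every dose, for the same day. This is the essential step, because long mineral fibres can inflame tissue heavily while yielding modest washings, possibly through congestion. A shallow analyser curve could therefore belong to the worst filler. When numbers are tight, consider ligating one lung for histology and washing its partner with a smaller volume.

2. Run vehicle, short-fibre and long-fibre controls through both procedures. They reveal whether each readout can detect a fibre response.

3. Convert each dose to a fibre number, because equal weights need not contain equal numbers. Use dose mass ÷ mean fibre mass, taking fibre mass as density × π × diameter² × length / 4.

4. Give whole lungs three 0.8 mL washes of cold saline, noting the return. Multiply total cells by the granulocyte fraction, since percentages alone conceal the size of the influx.

5. Inflate the histology lungs with 10% formalin without washing them, so that cells stay in place. Embed all lobes flat and prepare 4 μm haematoxylin and eosin sections. A single lobe can miss scattered lesions.

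6. Hide the group labels and apply a fixed scale to limit observer bias. Record the extent of infiltrates, early granulomas and interstitial thickening, including beside vessels and bronchioles.

7. Plot scores next to counts and accept the order where they concur. Severe lesions override a reassuring count, so enter that comparison as tied or unresolved, with both plots. A weak response requires two low readouts.

8. Question the analyser ranking if the long-fibre control is positive only in sections. Review wash returns in conflicting groups, remembering that fluid can come back while cells remain behind.

9. Report counts as measured. The bias is thinly documented, and its size and frequency are unknown. Make no claim about chronic safety, which also involves exposure and biopersistence.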